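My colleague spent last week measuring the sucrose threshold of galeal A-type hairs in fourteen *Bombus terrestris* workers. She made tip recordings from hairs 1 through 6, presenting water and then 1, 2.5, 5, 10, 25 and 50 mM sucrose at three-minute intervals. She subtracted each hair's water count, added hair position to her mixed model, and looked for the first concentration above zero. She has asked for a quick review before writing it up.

The recordings are usable, but the analysis should be rerun with only the three hairs nearest the tip in each bee.

Water drives more firing in hairs 4–6, and sorting cannot distinguish it from the main sugar neuron's activity. Both of her corrections assume that this background persists throughout the series. Yet sugars such as lactose switch it off above about 10 mM, and sucrose may as well. She could therefore be undercounting by nearly the whole water response in half her data. That can inflate the threshold, though by how much is unknown. Simply dropping the blank would bias it downward.

She should return to unsubtracted counts for hairs 1–3, covering 0.1–1.1 seconds after the artifact and excluding extra spikes in doublets under 2.5 ms. Next she should fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration categorical, and report the first step above water after multiplicity correction alongside its lower neighbor. Support for the hair difference is still slim, so plotting her blanks by position is worthwhile.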